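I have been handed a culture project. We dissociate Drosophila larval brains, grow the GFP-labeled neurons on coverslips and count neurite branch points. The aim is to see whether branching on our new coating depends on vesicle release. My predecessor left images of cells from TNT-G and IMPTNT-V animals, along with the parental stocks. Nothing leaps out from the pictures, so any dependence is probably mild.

The natural first move is to test TNT-G against IMPTNT-V and take a flat result as independence. But that assumes the disabled protein does nothing. It can shift branching slightly, and it may still be weakly active. If both sets of cells have shifted, I could overlook the mild dependence I am after.

I only know of evidence from one interneuron in the intact animal, so I will have to find out what happens in a dish. I need cultures carrying just driver and GFP, from the same background, plated beside both toxin genotypes each time.

Using independent preparations as replicates, I will calculate active minus GFP-only, inactivated minus GFP-only, and active minus inactivated, each with a confidence interval. The second tells me how much of the first is missing from the third. Unless its interval excludes a shift that matters, I cannot treat IMPTNT-V as neutral.

I will also check that dimmer cells are not simply losing visible twigs. Any claim about neural activity can wait for Kir2.1 cultures.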